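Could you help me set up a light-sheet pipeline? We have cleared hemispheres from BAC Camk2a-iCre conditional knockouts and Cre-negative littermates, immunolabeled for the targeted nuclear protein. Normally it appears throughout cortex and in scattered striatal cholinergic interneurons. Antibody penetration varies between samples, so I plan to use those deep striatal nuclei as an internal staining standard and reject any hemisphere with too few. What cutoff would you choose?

Any such cutoff could reject your best knockouts. This driver reaches beyond projection neurons and recombines in roughly 80% of striatal cholinergic interneurons. With efficient deletion, expect about 80–90% fewer positive striatal nuclei even with perfect penetration and no cell death. Judge penetration with an antibody against an unrelated antigen instead. Then section spare hemispheres and co-stain for your protein and choline acetyltransferase (ChAT). Normal ChAT cell density with missing nuclear signal indicates deletion in surviving interneurons. The expected percentage has limited support, so use those sections to establish your own.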